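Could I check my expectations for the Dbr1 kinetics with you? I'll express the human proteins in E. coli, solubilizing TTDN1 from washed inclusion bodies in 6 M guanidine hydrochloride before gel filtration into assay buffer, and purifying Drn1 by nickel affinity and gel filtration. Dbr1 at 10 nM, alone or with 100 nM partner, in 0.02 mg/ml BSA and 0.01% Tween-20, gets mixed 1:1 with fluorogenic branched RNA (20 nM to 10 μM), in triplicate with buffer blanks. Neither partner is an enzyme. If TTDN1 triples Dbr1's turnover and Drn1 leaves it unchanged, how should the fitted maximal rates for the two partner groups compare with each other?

TTDN1 has the roughest journey, passing from inclusion bodies through guanidine into assay buffer, where it could aggregate. However, it is predicted to be largely disordered, so it has little fold to recover, and gel filtration removes the denaturant and separates large aggregates. The supposed tripling also already implies that enough functional protein reaches Dbr1.

On mixing, Dbr1 falls to 5 nM and its partner to 50 nM, so a weak complex could partly dissociate. At worst, occupancy would halve, reducing threefold stimulation to about twofold, but that applies only if the tripling refers to the premix and binding is weak. Taken as the effect under assay conditions, it already includes this dilution.

Faster enzyme also exhausts the lowest substrate concentration, 10 nM after mixing, sooner, potentially within seconds. Using initial slopes handles this, and the maximal rate depends mainly on the upper points, up to 5 μM, where depletion is much slower.

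With equal Dbr1 concentrations and curves approaching saturation, the fitted maximal rate with TTDN1 should be about three times that with Drn1, which should match Dbr1 alone. Divide each by 5 nM to obtain apparent turnover numbers.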